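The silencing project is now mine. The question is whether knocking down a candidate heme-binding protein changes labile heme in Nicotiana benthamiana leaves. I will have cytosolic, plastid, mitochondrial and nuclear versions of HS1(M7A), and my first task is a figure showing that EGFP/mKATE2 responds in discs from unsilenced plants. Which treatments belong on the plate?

I need something that really moves heme inside these cells. Hemin is the tempting choice, yet soaking these discs at 0.5 mM without surfactant doesn't detectably move HS1(M7A), even the cytosolic version. Perhaps little gets in, or perhaps it enters and stays ferric or gets bound or destroyed, but those are guesses. A flat result would make a healthy sensor look dead.

So the figure will rest on the leaf's own synthesis. For more heme, I'll feed 5-aminolevulinic acid (ALA) at 0.5, 1 and 2 mM in 20 mM Tris, pH 7.4, with the plate in the dark for 24 hours. Heme dims EGFP while mKATE2 holds steady, so I'm looking for a lower ratio than in Tris alone.

For less heme, I'll block ALA production with gabaculine at 125, 250 and 500 µM in PBS for 24 hours, looking for a higher ratio than in PBS alone. Both treatments work in the cytosol, plastids and mitochondria. The nucleus scarcely reacts to gabaculine or to ALA up to 1 mM, so that construct stays out of the validation.

The case for this pair rests on buffer controls rather than a direct contest with hemin, and other groups' experience with hemin is mixed. That deserves a few extra wells. I'll cut cytosolic discs from leaves of the same age and give them 0.5 mM hemin, its vehicle, 1 mM ALA or Tris, all for 24 hours in darkness. A fifth set gets just a quick hemin dip, since pigment on the surface absorbs light. Then I'll rinse everything and pick fields well inside the cut rim.

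If soaked discs read below both vehicle and dipped discs across repeats, I can keep hemin. If neither hemin nor ALA does anything, I'll sort out the assay before silencing anything. If ALA alone responds, I'll drop hemin and build the figure from ALA and gabaculine.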